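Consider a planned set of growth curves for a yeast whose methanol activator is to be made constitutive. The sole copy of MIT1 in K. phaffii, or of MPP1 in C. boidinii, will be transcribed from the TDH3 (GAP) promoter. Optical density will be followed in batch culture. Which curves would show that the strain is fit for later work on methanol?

Start from what makes optical density rise. Growth on methanol requires alcohol oxidase and dihydroxyacetone synthase, whose transcription depends on the activator. Growth on glucose or ethanol does not require these enzymes, so normal curves there cannot qualify the strain. The test must use methanol alone, at the working concentration.

Next, consider supply. The native promoter is induced by methanol, and one GAP-driven copy falls short of that induced level. Both enzyme transcripts drop. C. boidinii fails to grow, while K. phaffii grows slowly, perhaps hindered by lingering formaldehyde. The reference curve must therefore come from a native-promoter strain.

Supply also rises with gene dose, so copy number must be known. Two GAP-driven copies suffice for K. phaffii, but three leave C. boidinii slow. Neither addition brings back the normal dependence of expression on methanol concentration.

The procedure follows: track two or three verified clones against the reference for several days, answer a lag with one more copy, and abandon GAP if the lag remains. Begin with two copies in K. phaffii, and retain one native-promoter copy wherever the concentration response or full C. boidinii growth is required.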